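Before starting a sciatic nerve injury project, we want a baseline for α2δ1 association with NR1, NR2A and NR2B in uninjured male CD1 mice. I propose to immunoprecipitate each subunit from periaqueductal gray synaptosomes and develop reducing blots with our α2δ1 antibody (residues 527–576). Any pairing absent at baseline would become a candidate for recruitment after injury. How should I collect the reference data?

A co-precipitation band appears only when the partner both comes down with the bait and is recognized on the membrane. In your uninjured tissue, α2δ1 comes down with all three subunits, but the 527–576 antibody shows little of it except with NR2A. You would therefore list NR1 and NR2B as candidates for new associations that already exist.

Build the baseline with the N-terminal antibody C5105, directed at α2 residues 1–15. Pair every bait with control IgG, elute for 10 minutes at 100 °C in reducing 2× Laemmli buffer, and transfer from 12% gels to 0.2 µm PVDF. Probe every eluate and record the unsaturated signal around 150 kDa. To corroborate it, use HPA008621 to detect δ1, which runs far lower.

Don't spend tissue on PNGase F as a way to keep your current antibody, since it has not been shown to recover the missing signal. Record each N-terminal signal above IgG as a baseline association, and carry that same antibody into the injury experiments.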